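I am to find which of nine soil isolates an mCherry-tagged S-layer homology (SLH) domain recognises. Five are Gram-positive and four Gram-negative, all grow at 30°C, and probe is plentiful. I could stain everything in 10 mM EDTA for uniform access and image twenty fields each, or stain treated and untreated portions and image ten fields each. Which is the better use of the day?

The first option lets me see each surface only after loosening it. Whatever loosens a surface may remove its most exposed molecules, and I would read their loss as natural absence. I remember that macrophages lifted from a dish by long, warm enzyme digestion stain weakly for the marker CD11b, probably because it gets clipped along with their attachments.

Here EDTA would release lipopolysaccharide and disrupt S-layers. If a ligand sits in either, I'd cross off a real binder. I wouldn't even question a dark Gram-negative, since it lacks the usual SLH ligands. Yet such a domain can label intact E. coli and lose that labelling in EDTA, probably by this route.

I'll take the second option for all nine, however unlikely the isolate. Washed cells get about 0.16 µM probe for an hour at 37°C, with or without 10 mM EDTA, and then two washes. Any isolate whose intact cells label only without EDTA, with the tag-only and binding-site mutant controls dark, goes on my list of binders.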